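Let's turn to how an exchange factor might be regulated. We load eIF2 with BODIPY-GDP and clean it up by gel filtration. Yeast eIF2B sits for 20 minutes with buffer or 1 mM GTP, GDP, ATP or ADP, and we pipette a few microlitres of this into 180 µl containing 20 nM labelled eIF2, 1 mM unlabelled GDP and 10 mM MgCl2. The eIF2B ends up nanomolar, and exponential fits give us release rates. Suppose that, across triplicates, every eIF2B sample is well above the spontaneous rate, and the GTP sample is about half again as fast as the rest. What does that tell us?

We conclude that eIF2B is active in every condition and that GTP pretreatment stimulates its exchange activity by roughly half, while GDP, ATP and ADP do not. Could the GTP we carry over be acting on eIF2 itself? A few microlitres gives roughly 10–30 µM, against 1 mM unlabelled GDP, which binds eIF2 more tightly and already prevents the label from rebinding. Spontaneous release is limited by dissociation of the bound nucleotide, so a little extra competitor cannot speed it up, and our 10 mM magnesium is barely affected. We can therefore attribute the faster release to GTP acting through eIF2B, although these rates do not reveal where it binds.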